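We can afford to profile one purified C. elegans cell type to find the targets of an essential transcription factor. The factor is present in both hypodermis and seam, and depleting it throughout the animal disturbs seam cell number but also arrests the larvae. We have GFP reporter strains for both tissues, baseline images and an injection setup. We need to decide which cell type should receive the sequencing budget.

The choice depends on where the factor acts, so consider how a tissue becomes silenced. Its supply of double-stranded RNA has two sources:

Total supply = local transcription + import from other cells.

Systemic RNAi makes import possible, but does not guarantee that it is large. Assuming so predicts a dark seam beside a silenced hypodermis, whereas a hypodermal hairpin can leave seam GFP visibly unchanged. With little import, the promoter decides where knockdown occurs. You can therefore begin in an ordinary background.

1. Drive the hypodermal hairpin with dpy-7syn1. Native dpy-7 is weakly active in dividing seam cells and could add local transcription there. Drive the seam hairpin with the first srf-3 intron joined to a minimal pes-10 promoter.
2. Order the parts as promoter, outron, sense fragment, intron spacer, antisense fragment and p10 3′UTR.
3. Amplify a few hundred exonic base pairs free of BpiI and Esp3I sites. One vector entry site per enzyme, with non-palindromic overhangs, lets a single Golden Gate reaction insert both orientations.
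4. Test GFP versions against reporters in both tissues, marking carriers in red.
5. Fix each tissue's exposure on non-carrier siblings. Lengthening it to see residual signal may saturate the spared tissue.
6. Classify each animal's signal as absent, reduced or unchanged. Expect complete loss in the targeted tissue in roughly half of carriers, and reduction in many others.
7. Target the factor, compare seam counts between carriers and non-carriers, and confirm that larvae keep developing.

Favor the tissue whose validated knockdown reproduces the seam defect.

Low import remains a premise to verify. Seam sparing has only qualitative support, confinement of seam hairpins has only indirect support, and results elsewhere are mixed. Repeat the controls for new promoters, array doses and stages. If the neighbor dims, remove import with a sid-1 mutation. Recovery indicates transport, while persistent silencing suggests promoter leakage.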